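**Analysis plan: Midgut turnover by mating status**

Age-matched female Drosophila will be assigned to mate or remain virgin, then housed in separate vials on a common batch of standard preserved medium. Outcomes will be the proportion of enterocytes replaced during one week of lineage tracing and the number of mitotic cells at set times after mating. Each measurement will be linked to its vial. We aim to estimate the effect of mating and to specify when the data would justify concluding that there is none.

A mated/virgin ratio shrinks whenever something raises renewal in virgins alone. Microbial slime can do this even on shared medium, since it tends to form in vials without larvae. Replication cannot remove that bias.

We will therefore inspect pilot virgin vials daily under study conditions. Visible film will trigger an increase in Nipagin from 1.5 to 3 g/L for both arms, with solvent matched. Because this dose has not been formally validated, we will verify film suppression, survival and fecundity. Both arms will be transferred every 24 to 48 hours, with surfaces graded each time. Slimy vials will be excluded and counted by arm.

Ratios, absolute values and confidence intervals will use the vial as the unit. Widespread replacement in virgins will prompt a repeat of both arms under original and suppressive conditions, given that normal turnover needs around four weeks. Uniformly low values will prompt checks of mating, timing and a responsive reference strain.

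A conclusion of no appreciable effect requires clean food, low virgin renewal and an interval excluding our prespecified meaningful change.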